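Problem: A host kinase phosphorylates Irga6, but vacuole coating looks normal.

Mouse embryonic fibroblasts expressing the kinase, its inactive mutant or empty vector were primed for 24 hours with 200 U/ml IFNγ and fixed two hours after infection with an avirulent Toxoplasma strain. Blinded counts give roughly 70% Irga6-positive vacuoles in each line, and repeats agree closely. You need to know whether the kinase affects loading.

Possible cause: Strong priming can conceal inhibition, and counts overlook thinner coats. Even 70% may be a plateau.

Remedy: Prime with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Concentrate on the lowest dose that loads reliably. This may be around 0.3 U/ml, but evidence is sparse, so check your controls. Confirm that the lines express similar Irga6 levels. Pick vacuoles by phase contrast and measure their intensity, minus background, at a fixed exposure without saturation. Compute 1 − (active mean / control mean) at each dose before ruling out inhibition.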